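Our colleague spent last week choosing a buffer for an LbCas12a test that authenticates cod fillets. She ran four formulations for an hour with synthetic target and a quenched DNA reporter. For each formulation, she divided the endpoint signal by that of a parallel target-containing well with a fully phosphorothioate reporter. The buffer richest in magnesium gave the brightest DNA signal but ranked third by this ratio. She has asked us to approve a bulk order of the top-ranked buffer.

Hold the order and rank the buffers again using a verified control with locked nucleic acid (LNA) at every position. The present ratio assumes that its denominator is background. However, activated LbCas12a cuts fully phosphorothioate reporters, so a buffer that makes the enzyme more active can also raise the denominator. Once the DNA reporter nears its plateau, extra activity can actually lower the score. The magnesium-rich buffer may have been penalized for working well.

Changing to 2′-O-methyl throughout would leave the same problem. A few LNA residues would also fall short, because they delay cleavage or channel it to particular positions. Support for full LNA protection is limited, and findings elsewhere are mixed, so she should establish it in all four formulations.

1. Assemble reactions at 37 °C containing 50 nM LbCas12a, 50 nM guide and 20 nM target, along with matching reactions lacking target.
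2. Add DNA, phosphorothioate or all-LNA reporter to separate wells at 200 nM. Record for two hours, which comfortably outlasts the test.
3. In each buffer, measure Fmax from 200 nM fully digested DNA reporter bearing the same labels.
4. Convert the readings to cleaved fractions with (F − F0)/(Fmax − F0), where F and F0 belong to the same reporter with and without target. DNA should rise strongly while LNA remains within noise of zero. The phosphorothioate wells will reveal her own leak, for which no general rate exists.
5. Run a time course at 500 nM reporter, stop each aliquot for 10 minutes at 65 °C, and separate on 20 percent polyacrylamide with 8 M urea. The LNA band must persist without shorter products.
6. Recalculate the ratios against the validated control, and compare early DNA cleavage rates wherever endpoints have saturated.

She can then buy the formulation that performs best across replicates, whether or not the ranking changes.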